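Seeing one wholemeal assay at twice the resistant starch of another, a hasty reader credits the wheat. But if different lots of amylase were used to digest them, the enzyme could explain the whole gap, even with normal kit controls. Something in the flour possibly impedes certain lots.

Similarly, heart-derived cells that stop dividing in antimycin A seem to need the respiration it blocks, yet other lots of the drug barely slow them, for reasons unknown. Both results belong partly to the bottle, and replicates from that bottle cannot reveal it.

Worked case.

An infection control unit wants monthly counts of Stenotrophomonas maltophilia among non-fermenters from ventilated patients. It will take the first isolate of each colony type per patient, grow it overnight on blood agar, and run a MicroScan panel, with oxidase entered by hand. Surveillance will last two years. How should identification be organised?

Here the bought-in bottle is the oxidase test, and the sensitive material is S. maltophilia, which can read differently with different products. The cause is unknown. One positive entry can make MicroScan assign another non-fermenter, so a purchasing change could resemble a fall in cases.

Because this variation is known between brands, begin with two manufacturers. Compare their products on the standard positive and negative controls and ten or more confirmed S. maltophilia. Select the one that reads the species negative and passes the controls, and save any discordant isolate for checking future lots. During surveillance, confirm suspect positives with the other product, never just a repeat of the first. Keep those confirmed, let the better-verified product settle disputes, and recalculate the identification whenever the entry changes.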